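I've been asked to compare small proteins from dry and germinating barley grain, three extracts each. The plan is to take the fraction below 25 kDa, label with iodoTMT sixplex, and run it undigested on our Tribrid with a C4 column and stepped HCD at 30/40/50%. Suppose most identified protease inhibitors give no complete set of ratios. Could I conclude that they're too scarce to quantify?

I'd be drawing two kinds of information from one collision step. When the products form at different energies, conditions that supply plenty of one can supply almost none of the other, even from ample material. Here sequence fragments give the name and reporters give the amount, so I could end up blaming the grain for a shortage made in the instrument.

In bacterial lysate, intact iodoTMT proteoforms need far more energy to shed reporters than to be sequenced, and these settings fully quantify only about a quarter of cysteine-containing identifications. For barley that's a suspicion, but enough to block the conclusion. I'll run one pool both as planned and with two scans per precursor, CID at 25% for identity and HCD at 80% for reporters. Then I'll count the cysteine-containing identifications with all six channels. If energy is the limit, that share should rise, though I won't budget for more than about 60%.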